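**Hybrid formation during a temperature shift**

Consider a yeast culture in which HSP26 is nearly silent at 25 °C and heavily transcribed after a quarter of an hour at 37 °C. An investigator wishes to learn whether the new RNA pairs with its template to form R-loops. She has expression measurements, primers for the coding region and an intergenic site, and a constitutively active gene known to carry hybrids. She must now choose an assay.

The decisive choice is whether capture happens before or after the cells are opened. In DRIP, the S9.6 antibody encounters DNA only after extraction and digestion. This suits stable hybrids at continuously expressed genes, but those accompanying sudden induction may be missed altogether. Her constitutive control could therefore succeed beside a false negative. Instability is the presumed cause, although the evidence is sparse and the lifetimes are unmeasured.

She should choose R-ChIP, in which FLAG-tagged RNase H1 marks hybrids within the cell. Cultures expressing the enzyme are fixed before pelleting, with 1% formaldehyde for ten minutes at their current temperature. After quenching, lysis and sonication, 2% of the extract is retained as input and the rest is precipitated with anti-FLAG agarose. Crosslinks are reversed, and qPCR gives percent input as approximately 2 × 2^(Ct_input − Ct_IP).

Recovery of HSP26 should increase with heat and surpass both the intergenic site and a heated empty-vector culture, which reveals background caused by intense transcription. Because binding reports hybrids indirectly, she should also ask whether an associated phenotype is enhanced in a THO mutant and suppressed by excess RNase H1.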